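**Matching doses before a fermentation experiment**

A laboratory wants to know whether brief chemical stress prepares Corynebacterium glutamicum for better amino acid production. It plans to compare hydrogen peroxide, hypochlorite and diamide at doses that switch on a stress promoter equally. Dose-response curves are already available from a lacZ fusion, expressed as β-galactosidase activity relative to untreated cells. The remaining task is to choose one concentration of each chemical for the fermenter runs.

Rebuild the curves from mRNA before choosing any dose. Each oxidant can destroy a different share of the reporter's activity, so equal enzyme signals may conceal unequal induction. The fermenters could then receive too much of the most damaging chemical, and a dose effect would pass for a difference between agents. Normal viability and clean vector controls offer no protection.

1. Sample at least three independent cultures per dose for both RNA and enzyme.
2. Quantify lacZ, the native transcript and a verified stable reference by RT-PCR, with controls lacking reverse transcriptase.
3. Subtract reference Ct from target Ct to obtain ΔCt. If amplification is nearly perfect, induction equals 2^(ΔCt untreated − ΔCt treated).
4. Select concentrations giving equal induction of the native transcript.

The enzyme assay may serve for later monitoring only if each chosen dose spares both preformed LacZ in extract without reducing agent and activity relative to lacZ mRNA in cells with an unregulated fusion. Rescaling the old curves by extract losses is unsound, since intracellular exposure is different.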